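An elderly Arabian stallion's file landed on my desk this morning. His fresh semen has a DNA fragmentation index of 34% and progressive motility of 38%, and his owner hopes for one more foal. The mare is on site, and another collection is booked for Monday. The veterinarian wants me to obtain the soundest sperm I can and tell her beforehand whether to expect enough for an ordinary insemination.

With this much fragmentation, I must be willing to discard most of his sperm. Keeping everything that floats on 40% iodixanol would preserve numbers, but the dead and fragmented cells would come along. That layer can only serve as a floor. The sorting happens at roughly 30% (1.163 g/ml), which lets damaged sperm fall while sound ones ascend.

On Monday I will combine 0.5 ml of gel-free semen, 0.5 ml of warm extender and 1 ml of 60% iodixanol per tube. This 30% suspension goes onto 2 ml of 40% and is capped with 2 ml of 20%. The tubes get 1,000 × g for 20 minutes at room temperature. Once the malformed cells are off the top, I want only the 20%/30% band. However thick the lower band looks, I must not add it to make up the dose.

I will tell the veterinarian that perhaps a fifth will remain, so low-dose deep intrauterine insemination may be necessary. Neither a pregnancy benefit nor whole-ejaculate processing has been established. Monday should therefore be a rehearsal, with fragmentation, viability, motility and morphology checked in each fraction against his raw semen.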